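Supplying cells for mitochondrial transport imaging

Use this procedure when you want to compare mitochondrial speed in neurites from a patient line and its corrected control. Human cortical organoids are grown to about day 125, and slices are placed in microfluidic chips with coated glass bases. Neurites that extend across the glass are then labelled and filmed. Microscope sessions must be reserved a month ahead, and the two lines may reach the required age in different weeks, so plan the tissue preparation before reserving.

1. Give each line its own plating date, and reserve the vibratome for that same date. Filming requires neurites on the glass, which requires attached tissue. Our working knowledge is that fresh slices attach, while those held floating for days or weeks fail. Why they fail has not been established.

2. Leave the organoids whole until then. Do not bank slices to spare them from necrosis or to wait for the other line, because healthy tissue that washes away gives no movies.

3. Have the chips coated before you start cutting, so that the slices are not kept waiting.

4. Section at 200–250 µm, incubate for 1–3 hours to allow recovery, and plate. This routine gives attachment and sprouting. It has had no direct comparison with later plating, and the upper time is not a known threshold.

5. Retain slices whose middles are dead or absent. Necrosis is common after about 100 days, but cortical slices tend to lose the core during cutting or in the next few days. The living ring attaches and supplies neurites.

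6. Count the slices that remain fixed after the day-two medium change, and look for outgrowth on day four. This tells you whether there will be anything to film.

7. Validate any unavoidable holding period in advance. Take several organoids from a single batch, slice half early, and float those slices for the proposed period. Slice the remainder on plating day, plate about ten slices from each group in the same way, and score them as in step 6. This reveals an effect of holding but cannot identify its cause.

8. Act on the result. If both groups fail, check coating, handling and tissue health and repeat. If both attach and sprout well, allow that holding period. If held slices are clearly worse, cut on plating day.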